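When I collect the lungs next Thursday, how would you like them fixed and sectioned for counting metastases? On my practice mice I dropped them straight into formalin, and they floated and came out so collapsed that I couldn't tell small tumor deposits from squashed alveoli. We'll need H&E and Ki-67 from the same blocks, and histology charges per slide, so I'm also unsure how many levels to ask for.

Inflate the lungs through the trachea before immersing them. Euthanize by anesthetic overdose, avoiding cervical dislocation, which can tear the trachea. Open the chest and flush the right ventricle with 5 to 10 mL of PBS. Insert a 20 to 22 gauge catheter into the trachea and instill 10% neutral buffered formalin at 20 to 25 cm of fluid pressure. A syringe also works: slowly give about 1 mL, stopping when the lobes fill the chest.

Tie off the trachea and immerse the lungs in 20 volumes of formalin, under gauze if they float. Fix for 24 hours, then move them to 70% ethanol on Friday, since prolonged fixation can weaken Ki-67 staining. Count surface nodules, separate the five lobes, and have them embedded flat in one block per mouse.

I'd request three H&E levels about 200 µm apart, cut at 4 to 5 µm, with two adjacent unstained sections on charged slides at each level. Stain one for Ki-67, choosing the level with the most tumor. Go to five levels if deposits are sparse, and ask whether several can share a slide to save money.

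Score blind, reporting both deposit number and tumor area as a percentage of lung area. Try the inflation on a spare mouse before Thursday, because it's easy to nick a lobe and cause a leak.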